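A chemist attaching an antibody fragment to a lipid particle would naturally assume that thorough treatment with reducing agent, which frees the attachment site, gives more product. Yet harsh treatment probably opens an internal bond too, and less protein ends up with the intended single anchor. A necessary step can be overdone, and easing off then improves the yield.

Users of our culture facility face a comparable choice.

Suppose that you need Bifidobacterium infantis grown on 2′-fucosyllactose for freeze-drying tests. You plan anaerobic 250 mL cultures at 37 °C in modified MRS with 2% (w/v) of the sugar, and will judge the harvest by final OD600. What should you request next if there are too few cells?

Look first at whatever is already supplied lavishly, since it may be past its most productive level. Sugar stands where the reducing treatment stood, and cells are the product, so enriching the medium further could waste substrate. Only the pattern carries over, as no damaging reaction has been identified here.

Higher 2′-fucosyllactose concentrations can give smaller harvests, with nearly half forfeited at 2%, though the evidence comes from a single strain. Before blaming acid and booking a pH-controlled vessel, request small triplicate cultures at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with no-sugar and lactose controls. We will follow them for 72 hours, repeat the best condition, and scale up at that concentration.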